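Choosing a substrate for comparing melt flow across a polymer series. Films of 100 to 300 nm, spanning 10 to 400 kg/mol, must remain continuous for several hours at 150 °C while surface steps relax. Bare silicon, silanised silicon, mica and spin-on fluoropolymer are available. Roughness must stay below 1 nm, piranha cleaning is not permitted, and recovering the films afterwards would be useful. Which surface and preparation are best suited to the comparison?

Use bare silicon with its native oxide, which is smooth enough and gives negligible slip for most melts. Sonicate in acetone and then isopropanol for five minutes each, rinse with water, dry with nitrogen, and give it 15 minutes of UV-ozone or a brief oxygen plasma. Coat immediately with filtered solution.

- Choose freshly cleaved mica if recovery becomes essential, since hydrophobic films float off on water, though less reliably after annealing.
- Avoid silanised silicon and fluoropolymer, which encourage dewetting and chain-length-dependent slip that would bias your comparison. For polystyrene on fluoropolymer, long chains slip far more than short ones and would look several times less viscous than they are at your thicknesses.

First test your 100 nm, 10 kg/mol film for the full anneal, under nitrogen or vacuum, as it is likeliest to dewet. If holes form, go thicker or shorten its anneal, since it will also level far sooner.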